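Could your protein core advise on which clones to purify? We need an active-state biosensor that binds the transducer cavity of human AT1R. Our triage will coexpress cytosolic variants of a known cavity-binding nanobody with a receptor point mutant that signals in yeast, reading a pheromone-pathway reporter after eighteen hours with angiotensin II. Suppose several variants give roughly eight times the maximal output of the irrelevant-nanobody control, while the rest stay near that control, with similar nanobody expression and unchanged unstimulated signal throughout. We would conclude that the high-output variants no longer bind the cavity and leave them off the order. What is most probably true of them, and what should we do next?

Start with what a nonbinder should look like. It should behave like your irrelevant nanobody, because losing binding can only remove an effect. Eight times the control output means these variants are doing something extra, so loss of binding fits the clones near control better than the ones you plan to discard.

The expectation that a cavity binder suppresses signalling comes from competition with G protein at a fixed number of receptors. Eighteen hours of coexpression in yeast need not keep that number fixed. Human receptors often fold poorly, traffic poorly or turn over quickly there, and a nanobody that binds reversibly could stabilize active receptor or shield it from removal while still leaving G protein some access. If functional receptor is limiting, that gain could outweigh the competition, and a reporter that accumulates overnight would magnify it.

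Could the increase be unrelated to the receptor? Similar nanobody expression argues against a simple dosage difference, and unchanged unstimulated signal argues against constitutive activation of the pathway. Downstream amplification or binding at a new receptor surface remains possible, but both ask more of variants of a known cavity binder than simply keeping their epitope. The dependence on angiotensin II is also compatible with the active-state preference you want, although it does not prove it.

The high-output variants most probably still bind the cavity and enhance signalling, plausibly by preserving functional receptor. I am fairly confident about binding and less sure of the mechanism. Put them at the top of the order, with the parent and one or two near-control clones for comparison. Then measure direct binding to wild-type AT1R with agonist versus antagonist, including competition by the parent nanobody, since your biosensor must recognize that cavity without help from the yeast-compatible mutation.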